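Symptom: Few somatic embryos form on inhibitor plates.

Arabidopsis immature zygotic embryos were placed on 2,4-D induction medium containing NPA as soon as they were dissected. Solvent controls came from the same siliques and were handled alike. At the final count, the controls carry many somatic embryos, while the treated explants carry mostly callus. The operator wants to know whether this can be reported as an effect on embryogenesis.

Diagnosis: Treatment from dissection is a concern with the biosynthesis inhibitor yucasin, which can kill all freshly isolated embryos. Those cultures need one inhibitor-free day first, or a zero may simply mean dead explants. These plates, however, contain NPA, a transport inhibitor that can be applied from dissection, and the callus shows that the tissue lived and grew.

Action: Compare yield with the solvent controls as usual, and report that NPA reduced somatic embryo formation at the dose used. There is no need to repeat with a preculture.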